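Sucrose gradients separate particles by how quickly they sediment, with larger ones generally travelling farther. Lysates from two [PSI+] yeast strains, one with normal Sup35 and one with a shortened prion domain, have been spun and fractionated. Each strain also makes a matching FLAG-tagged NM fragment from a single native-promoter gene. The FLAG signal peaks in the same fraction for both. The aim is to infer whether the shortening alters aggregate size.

Sedimentation reflects size, which reflects growth and breakage. Both can depend on every incorporated protein, including NM. Therefore, observed shift = mutation's shift + (fragment's effect in mutant − fragment's effect in wild type). Matching copy number, promoter and mutation does not force the bracket to zero, and it can cancel the first term. How often that happens is unknown. Eliminate the bracket by first running fragment-free strains at matched protein levels and detecting Sup35 directly. If tagging is necessary, use matching full-length protein, accepted only when parallel gradients preserve the untagged shift's direction and approximate magnitude.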